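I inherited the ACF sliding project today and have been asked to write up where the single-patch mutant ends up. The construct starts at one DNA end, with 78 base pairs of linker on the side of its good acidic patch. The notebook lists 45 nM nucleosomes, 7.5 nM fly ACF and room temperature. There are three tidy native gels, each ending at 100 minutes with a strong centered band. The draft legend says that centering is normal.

There is only one ACF for every six nucleosomes, so at most one particle in twelve has a dimer on it. And the good patch faces the linker, which should drive the octamer right through the middle. At this ratio, moving onward could take overnight or several days. I cannot tell a stopover from a destination at 100 minutes, so that legend must wait.

I'll repeat the course at 0, 1, 4, 16 and 60 minutes and continue to 4, 17, 48 and 90 hours. Next to it goes 110 nM ACF, with additional 15- and 30-second points. That should show the band rising and dropping much sooner, which helps because the multi-day estimate is only qualitative.

I also need wild type and a full-length no-ATP incubation. I'll quantify centered, end and free DNA fractions, and test any stall with fresh ATP or ACF separately.

If 17 and 90 hours agree and resemble the high-ACF lanes, I'll map that endpoint by cross-linking. If the bands keep moving, I'll report only their direction.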